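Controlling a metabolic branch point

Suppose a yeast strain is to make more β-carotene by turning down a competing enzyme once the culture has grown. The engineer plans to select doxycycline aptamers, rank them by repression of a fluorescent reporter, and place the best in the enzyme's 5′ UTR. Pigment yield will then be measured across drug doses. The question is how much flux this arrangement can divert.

The range of flux that can be explored depends on the best switch recovered. Capture-SELEX is the sensible default because it delivers many more switching clones than column SELEX. Yet with at least one doxycycline library in yeast, it supplies roughly threefold switches and overlooks a rare one about twice as strong. Poor hybridisation to the capture oligonucleotide is the probable cause. A limit blamed on metabolism could therefore belong to the selection.

Before building strains, label two RNAs: a known aptamer with the docking sequence paired internally, and one that captures well. Apply equal amounts to separate bead portions and compare retention. If the folded RNA is retained much less, a parallel selection on immobilised doxycycline is worth trying, although the library may contain nothing better. Presort for drug-free expression and assay about 100 individual clones each from column rounds 6, 8 and 10, even when the pools appear inert.

If retention is normal, expand the capture screen instead. In either case, tune the best hit's closing stem and use that switch for the flux measurements.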